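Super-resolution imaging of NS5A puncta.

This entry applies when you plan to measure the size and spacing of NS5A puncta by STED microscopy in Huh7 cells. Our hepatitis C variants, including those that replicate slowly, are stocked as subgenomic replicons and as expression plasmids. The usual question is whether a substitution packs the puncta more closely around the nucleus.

1. Image replicons, because some variants cluster from plasmids but not in replicons. Outcomes vary by lab, so verify any plasmid pattern here.
2. Include wild type and preferably two equally defective mutants from another region. At least one NS5A mutant clusters where an equally weak one doesn't, and this comparison reveals such specificity.
3. Match RNA and protein at fixation, or weakness remains an explanation.
4. Measure similarly stained cells blind, since brightness can affect apparent size.
5. Attribute tighter packing to the substitution only when the controls stay dispersed.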